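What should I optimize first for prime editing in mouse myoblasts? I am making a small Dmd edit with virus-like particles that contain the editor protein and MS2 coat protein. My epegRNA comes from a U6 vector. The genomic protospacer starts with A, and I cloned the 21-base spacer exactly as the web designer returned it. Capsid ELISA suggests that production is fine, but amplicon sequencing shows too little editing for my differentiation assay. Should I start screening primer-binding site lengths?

Look at the first base of that spacer. The designer almost certainly put a G before your protospacer to encourage U6 transcription, and removing it is the first thing I would try.

That default is often harmless under sustained expression. Your myoblasts get just a short pulse of preassembled editor, though, and epegRNAs hold on to Cas9 relatively weakly. A dangling G probably reduces loading further and may delay opening and nicking of the DNA. The loss can be around three- to fivefold, depending on the site. A capsid ELISA cannot reveal this because it does not measure cargo, and a primer-binding screen would carry the same handicap into every candidate.

1. Build a guide using exactly the 20 genomic bases before the PAM, starting with your A. If you can, build another with that A changed to G.
2. Make sure your U6 vector and oligo overhangs do not supply an additional G.
3. Use one MS2 hairpin, in stem-loop 2 of the scaffold. Adding more can backfire. Where the coding sequence permits, include nearby silent changes to help evade mismatch repair.
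4. Package and concentrate both guides side by side with an otherwise identical 21-base control.
5. Equalize particle numbers, treat replicate wells at several doses, and harvest for sequencing after roughly 72 hours.
6. Calculate efficiency = reads with the correct edit and no indels / all aligned reads. Judge the guides on the rising part of the dose curve.

If editing is still low, pretransfect some cells with guide plasmid and others with editor plasmid, then add particles the next day. If only the guide helps, it is limiting. You can assess guide per particle by RT-qPCR across the spacer and 3′ extension, normalized to your ELISA.

Do keep the control. This advice rests on a handful of cultured-cell targets, and neither short design is guaranteed to win at yours.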